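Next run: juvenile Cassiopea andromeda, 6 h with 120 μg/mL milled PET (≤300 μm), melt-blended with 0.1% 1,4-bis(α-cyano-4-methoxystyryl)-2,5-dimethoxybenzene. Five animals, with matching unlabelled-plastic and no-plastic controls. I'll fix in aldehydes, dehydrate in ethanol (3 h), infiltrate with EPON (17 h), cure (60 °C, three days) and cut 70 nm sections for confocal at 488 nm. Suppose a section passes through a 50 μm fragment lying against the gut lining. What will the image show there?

The signal depends first on whether the dye survives embedding. Ethanol and liquid resin could extract a surface stain, but this dye is dispersed throughout the PET. The polymer swells little in ethanol and remains glassy at 60 °C, below its glass transition of roughly 70–80 °C. Emptying a 50 μm fragment would require diffusion over tens of micrometres, so any extraction or quenching by resin should be confined to a thin skin.

A 70 nm slice also contains little material. However, 0.1% dye is roughly 3 mM, or about 100,000 molecules per square micrometre of section. That is ample even with off-peak excitation at 488 nm. Aldehyde-induced autofluorescence comes from an equally thin slice and should be weaker, as the control sections can confirm.

Finally, resin does not infiltrate PET, so some slices may wrinkle or drop out during cutting. This would cost individual sections, but a fragment this size spans hundreds.

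The image should therefore show a sharply bounded, irregular green to yellow-green patch, up to about 50 μm across and fluorescent throughout, against a much dimmer gut lining. Unlabelled PET should look comparatively dark at the same settings.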